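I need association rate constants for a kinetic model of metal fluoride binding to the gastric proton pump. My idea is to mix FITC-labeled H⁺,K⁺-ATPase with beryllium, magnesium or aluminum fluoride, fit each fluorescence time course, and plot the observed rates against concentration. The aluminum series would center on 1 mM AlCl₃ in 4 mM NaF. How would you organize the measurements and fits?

Get the aluminum rate from a different readout. That mixture produces a big fluorescence decrease on this labeled enzyme, and I doubt that it represents formation of the inhibited state. If it comes from chemistry at the dye, even an excellent exponential fit would put the wrong process into your model. The enzyme remains almost normally sensitive to the analog, so an endpoint inhibition check will not alert you.

Instead, incubate with aluminum fluoride for different times and promptly assay the remaining activity. Use p-nitrophenyl phosphate, since FITC prevents ATP binding. Fit the decay to obtain an apparent inactivation rate.

For beryllium and magnesium fluoride, fit F(t) = F∞ + (F₀ − F∞)exp(−kt) where one exponential suffices, and examine k against concentration. Expect amplitudes near 8%, upward and downward respectively, with true E2P as your reference.

Lower aluminum concentrations might give usable traces, but only if pH-matched free dye and denatured labeled membranes stay steady and the signal matches inhibition in dose and time. For this model, use fluorescence for two analogs and inactivation kinetics for aluminum.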